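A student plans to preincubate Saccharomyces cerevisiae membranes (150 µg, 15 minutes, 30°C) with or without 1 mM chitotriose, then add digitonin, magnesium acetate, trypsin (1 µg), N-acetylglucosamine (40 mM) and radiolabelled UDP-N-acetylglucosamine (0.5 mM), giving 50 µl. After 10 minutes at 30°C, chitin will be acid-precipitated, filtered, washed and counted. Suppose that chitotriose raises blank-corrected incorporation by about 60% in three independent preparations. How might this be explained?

Trypsin is present throughout the reaction. It is there to activate zymogenic chitin synthase, chiefly Chs1 in these membranes, but too much proteolysis destroys the enzyme, so chitotriose could conceivably appear stimulatory just by protecting it.

For protection to give a 60% increase, the control would have to lose nearly 40% of its potential product. Assuming steady exponential decay, that means roughly two thirds of the enzyme destroyed within 10 minutes, with chitotriose preventing essentially all of that loss. This is unlikely with one part trypsin to 150 parts membrane protein, a mild activating treatment. No digestion occurs during the preincubation, and both reactions contain substrate and 40 mM N-acetylglucosamine to provide ligand stabilisation as soon as trypsin arrives.

The reasonable explanation is therefore that chitotriose stimulates chitin synthesis. It resembles a short growing chain and could act as a primer, accepting N-acetylglucosamine from the labelled donor at its non-reducing end and bypassing slow chain initiation. Once extended into insoluble chitin, these chains would be retained on the filter and counted. Alternatively, it could bind as an activator, speeding initiation or elongation without entering the product.

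Because the increase occurs on top of at least a fortyfold excess of free N-acetylglucosamine, it reflects the linked sugar units and not simply extra monomer. Priming and activation both fit the roughly 1.6-fold incorporation, since the counts measure only sugar transferred from the donor.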